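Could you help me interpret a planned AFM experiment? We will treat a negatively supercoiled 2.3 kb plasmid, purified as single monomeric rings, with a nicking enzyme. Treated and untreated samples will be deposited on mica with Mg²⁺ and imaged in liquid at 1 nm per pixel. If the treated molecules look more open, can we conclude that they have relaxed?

You would be inferring a state in solution from a shape on a surface. Flattening can weaken the usual difference between two states until some other influence on shape decides their order.

That can happen with small DNA on Mg²⁺-treated mica, where most supercoil crossings disappear. In small right-handed catenanes, the nicked form can even look the more clustered, probably because interlinking encourages a positive loop that negative supercoiling resists. But this requires a second ring threaded through the first, and yours are single rings. Deposition will narrow the difference between your samples without reversing it.

So yes, a shift towards open shapes supports relaxation, since unlinked plasmids look most open when nicked under these conditions. Deposit both samples as planned, count the self-crossings per molecule, and read a lower average in the treated sample in the usual way.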